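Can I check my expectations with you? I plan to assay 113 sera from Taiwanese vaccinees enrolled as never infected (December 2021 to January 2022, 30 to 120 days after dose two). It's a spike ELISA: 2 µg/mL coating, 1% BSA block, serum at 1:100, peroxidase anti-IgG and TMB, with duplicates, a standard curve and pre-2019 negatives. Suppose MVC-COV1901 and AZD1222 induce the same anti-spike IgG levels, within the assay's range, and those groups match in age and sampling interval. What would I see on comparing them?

The main thing that could separate your groups artificially is unrecognised infection, since a spike ELISA cannot distinguish antibodies raised by infection from those raised by vaccination. Infected vaccinees can have much higher levels, but to shift a group's geometric mean appreciably you would need several of them, concentrated in one group. For example, with roughly 55 people per group, one person with a tenfold boost would raise that mean by only about 4%.

Even one such person is unlikely here. Taiwan had very little community transmission before its Omicron wave in spring 2022, and cumulative confirmed cases at your sampling dates were below roughly 0.1% of the population. Allowing for tenfold under-detection, you would expect about one missed infection at most among 113 people. Anti-nucleocapsid testing could help explain a striking outlier, as neither vaccine contains that antigen, but the comparison doesn't depend on it.

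A single 1:100 dilution could also hide differences by saturating the signal in strong responders. However, you have specified levels within the assay's range, and your standard curve lets you confirm that for each serum.

You should therefore see broadly overlapping distributions, with similar geometric mean anti-spike IgG levels and an MVC-COV1901 to AZD1222 ratio near one, within sampling error. Both groups should sit clearly above the pre-2019 negatives, with considerable spread between individuals, partly from waning across days 30 to 120. That would be a fair reading of comparable vaccine-induced binding IgG.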